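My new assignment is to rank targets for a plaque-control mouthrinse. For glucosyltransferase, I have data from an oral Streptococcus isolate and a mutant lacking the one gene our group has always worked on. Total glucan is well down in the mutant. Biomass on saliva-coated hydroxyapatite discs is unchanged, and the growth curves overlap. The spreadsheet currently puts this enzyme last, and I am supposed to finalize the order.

Before I accept that rank, I should ask how many copies an inhibitor would hit. Our mutant removes one. A relative that adds little to total glucan might still hold the film together. I remember that Acinetobacter baumannii loses polyphosphate but keeps its biofilm without PPK1B, and does the opposite without PPK1A.

My first job is a protein-similarity search of this isolate, including other families that make glucan. Then I need a mutant of each copy, all at the same passage, with glucan and disc biomass measured separately. I must not discard a mutant for having normal glucan, since it could be the one I want. If every single mutant coats the discs, I will build combinations.

Next I will expose all strains to vehicle or an inhibitor verified on each isoform, at a dose that permits normal growth. I will fit biomass = genotype + treatment + genotype × treatment and use Tukey comparisons. I am looking for a mutant that matches the treated parent and drops no further, above the detection floor.

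Published experience is inconsistent, so I will check any assignment by complementation. Until then, this target stays unranked.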